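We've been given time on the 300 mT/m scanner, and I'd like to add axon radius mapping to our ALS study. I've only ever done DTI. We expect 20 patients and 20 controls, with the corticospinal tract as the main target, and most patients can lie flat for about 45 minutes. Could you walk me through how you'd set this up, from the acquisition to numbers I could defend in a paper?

I'd estimate effective radius from two direction-averaged shells. Use b = 6000 and 30,000 s/mm² with 120 and 240 directions, 2.5 mm voxels, multiband 2, and identical echo time and pulse timing (duration/separation about 15/30 ms). With 30 directions each at b = 1000 and 2500, reversed phase-encoding b0s and a T1, allow 37 minutes. Save phase data too.

Denoise the complex data, then correct ringing, motion, distortion and gradient nonlinearity. Average each shell's signal from internal capsule to peduncle before fitting. Also fit radius from the spherical variance (second-order harmonics), estimating parallel diffusivity from b ≤ 6000. The two radii should agree, so a gap unexplained by noise or diffusivity suggests non-axonal signal.

Rescan five controls first to establish what difference you can detect, then compare groups adjusting for age and motion. Report both radii as indices weighted toward the largest fibers. Thick glial processes may inflate both, so an increase in ALS could reflect gliosis. Acquire b = 1000 first, so patients who stop early still contribute DTI.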